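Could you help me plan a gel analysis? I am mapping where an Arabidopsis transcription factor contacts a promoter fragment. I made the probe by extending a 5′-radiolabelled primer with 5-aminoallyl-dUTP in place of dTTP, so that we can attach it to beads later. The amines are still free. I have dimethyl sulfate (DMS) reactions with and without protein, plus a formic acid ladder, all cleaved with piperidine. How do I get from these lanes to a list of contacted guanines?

A quick reading could put the contacts on the wrong guanines. Unlike thymine, aminoallyl-dU (X) gives bands in both of your reactions. As you count upward, every X mistaken for G pushes later DMS assignments one guanine toward the 3′ end.

Start by writing out the expected bands: A, G and X for formic acid, and G and X for DMS. Thymines in your primer are unmodified and remain gaps. Cleavage at position n leaves a labelled fragment of n−1 nucleotides.

Next, anchor the numbering on a distinctive cluster, because the smallest fragments may be missing. Bands strong only in the ladder are A. Use your sequence to divide the shared bands into G and X.

Subtract background, normalise to total lane signal, and calculate protection as 1 − (intensity with protein / intensity without protein), for guanines only.

The evidence for X cleavage is qualitative and comes from one aptamer, so judge its strength on your own gel. Add a piperidine-only lane, and settle doubtful positions with a probe made using dTTP, which should lack the X bands.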